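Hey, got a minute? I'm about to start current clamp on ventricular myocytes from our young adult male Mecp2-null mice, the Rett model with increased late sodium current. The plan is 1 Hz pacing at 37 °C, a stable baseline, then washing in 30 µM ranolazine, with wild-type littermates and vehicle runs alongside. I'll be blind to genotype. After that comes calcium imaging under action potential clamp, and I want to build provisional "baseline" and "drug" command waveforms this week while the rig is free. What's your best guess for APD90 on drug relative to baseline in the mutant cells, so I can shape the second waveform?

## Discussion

Should the drug waveform simply be shorter? That is the obvious guess. The mutants have extra late sodium current, and ranolazine blocks it. But is that the only thing that changes on wash-in? At 30 µM, I doubt it. Ranolazine also blocks potassium current at that concentration and can reduce peak sodium current. APD90 will reflect the balance.

Which side wins in a mouse? Its ventricular action potential is brief, with a low, slow tail. APD90 falls in that tail, where small currents matter. Removing late sodium current should shorten it, while losing outward current should lengthen it. Ranolazine's best known potassium target is IKr, which contributes little in adult mice. That tempers my concern. Still, mouse repolarization leans heavily on other potassium currents, and I cannot assume this dose spares them. There is also no long plateau, which is where late sodium block pays off most. A smaller upstroke could further reduce potassium channel activation and move the 90% level deeper into the tail.

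Could the design mislead you? Vehicle runs cover drift, and blinding covers selection bias. Fixed pacing and temperature remove two more causes of change. The wild-type cells are useful, but I would not expect them to be inert. Prolongation there would point to actions beyond late sodium block.

So what would I build? I lean toward modest prolongation in the mutants, even with their late current suppressed. My confidence in that direction is only a little better than even, and the size is a guess. Shape the provisional drug waveform with an APD90 about 1.2 times baseline, putting the extra time mainly into late repolarization. Swap in your recorded baseline and drug action potentials before collecting calcium data, since the command shape will itself alter calcium loading.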